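# Reading a cycloheximide chase against the wild-type baseline

When you block translation to test whether a mutant promotes disassembly of prion aggregates, the control's soluble pool may not stay flat. In yeast carrying the Weak or Sc37 variant of [PSI+], soluble Sup35 falls during a cycloheximide chase. With one wild-type and one G58D copy of SUP35, it no longer falls. Requiring soluble protein to rise can miss such an effect.

## Why it happens

The wild-type pool probably falls because aggregates keep capturing monomer faster than they release it. With G58D, the pool holds up because of the disaggregase Hsp104, and inhibiting Hsp104 with guanidine lowers it again. This points to enhanced disassembly, although the assay does not measure release directly, and slower capture could contribute.

## What to do

1. Chase the wild-type strain alone with cycloheximide for 1.7 hours. Before and after, measure soluble protein by gel entry after incubation in 2% SDS at 53°C, and total protein after 100°C. If soluble protein falls while total holds, a flat signal is the wrong baseline. If total also falls, check for degradation or sample loss.
2. Chase wild-type and mutant strains carrying the same variant. Calculate R = soluble after / soluble before, and compare the mutant's R with the wild-type R, not with 1.
3. Include a parallel chase with cycloheximide plus guanidine hydrochloride, and require the mutant's R to drop below its value with cycloheximide alone. A reasonable starting dose is 3 mM, as used to inhibit Hsp104 in other assays.

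## How far it reaches

This pattern holds for G58D at a 1:1 ratio to wild type, expressed from the tetO2 promoter in 74-D694 diploids. Don't assume that it carries over to other mutants, promoters, backgrounds or prion proteins; check the wild-type baseline in each first. A positive result need not mean that aggregates are being cleared, so count prion-free colonies if your question is curing.

## When looking for a rise is still right

A clear rise in truly soluble protein with synthesis blocked still indicates release, because a falling baseline can hide a rise but cannot create one. Where wild type shows no clear decline, as in the Sc4 variant, the two comparisons are similar. Even there, don't rule out disassembly when nothing rises, because released protein can be recaptured.

## The decision

Compare the mutant with wild type in every variant. Treat it as showing indirect evidence of enhanced disassembly when its R exceeds the wild-type R and guanidine lowers its R, even if its soluble pool never rises.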